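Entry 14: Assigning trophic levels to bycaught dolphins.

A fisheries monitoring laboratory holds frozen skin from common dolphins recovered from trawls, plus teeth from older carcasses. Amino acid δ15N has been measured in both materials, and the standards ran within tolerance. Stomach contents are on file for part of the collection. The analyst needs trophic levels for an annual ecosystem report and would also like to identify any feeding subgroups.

Calculate skin trophic position from proline and phenylalanine, TP = 1 + (Pro − Phe − 3.1)/4.5, and validate it before reporting. The default glutamic acid calculation tends to read low in cetaceans, partly because phenylalanine itself appears to become enriched up the food chain.

**Validate.** Exclude peaks below the size at which replicates stop agreeing. From the stomach records, work out the diet-weighted mean prey TP and add one. Withhold the isotope estimates if they fall far from that benchmark. The formula behaves sensibly in Norwegian killer whale skin, but it lacks support from feeding trials, performs unevenly across laboratories and can put species in the wrong order.

**Separate the materials.** Teeth need their own validation, since dentine may even reverse dietary rankings. Compare only dolphins that share a population and a tissue.

**Find subgroups.** Run complete-linkage clustering on Euclidean distances among untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine values. Interpret the branches using animals with diet records. Threonine can be informative in teeth, but should not be trusted to rescue a skin analysis.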